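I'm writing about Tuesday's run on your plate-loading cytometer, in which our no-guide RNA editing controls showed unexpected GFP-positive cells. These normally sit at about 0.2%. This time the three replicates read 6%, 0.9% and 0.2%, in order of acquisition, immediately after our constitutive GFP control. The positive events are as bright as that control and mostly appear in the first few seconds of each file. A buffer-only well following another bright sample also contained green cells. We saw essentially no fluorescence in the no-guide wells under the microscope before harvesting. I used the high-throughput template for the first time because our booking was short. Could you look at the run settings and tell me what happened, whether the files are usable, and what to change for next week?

This is almost certainly carryover from the GFP control, given the matching brightness, early events and green cells in buffer. I can't see the run settings here, but the high-throughput template probably reduces washing. Compare its rinse volume and cycles with your usual template.

The files are probably salvageable. Plot GFP against time, exclude the initial burst with the same cutoff throughout, and check that the controls return to about 0.2%. Exclude wells that don't settle, and repeat any comparisons of small effects, since other wells following bright samples may be affected.

Next week, use standard mode with extra washing, run negatives first and the GFP control last, and put two buffer wells after bright samples. Test one bright well followed by buffer first. If carryover persists, have the probe cleaned.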